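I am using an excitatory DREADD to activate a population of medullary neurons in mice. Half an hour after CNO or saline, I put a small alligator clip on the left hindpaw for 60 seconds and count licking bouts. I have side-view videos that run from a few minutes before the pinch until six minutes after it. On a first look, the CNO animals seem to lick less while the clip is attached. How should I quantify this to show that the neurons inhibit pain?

Score shaking time alongside licking, both during the pinch and for five minutes after removal, before claiming inhibition. Mice that hurt more can lick less, probably because they are busy shaking the paw. Mark each episode's start and end, then compare seconds and bouts. If CNO mice shake more and keep licking after saline mice have stopped, activation heightened the response. Inhibition requires less responding, no replacement pain behavior, and normal movement. This reversal is only sparsely documented, so check your own bout timelines for the switch.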